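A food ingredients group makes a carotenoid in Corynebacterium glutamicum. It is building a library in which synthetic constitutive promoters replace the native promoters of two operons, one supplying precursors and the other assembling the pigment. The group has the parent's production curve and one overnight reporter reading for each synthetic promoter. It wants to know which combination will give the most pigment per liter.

Pigment in a flask reflects the culture's whole history. If X(t) is dry biomass per liter and q(t) is production rate per unit biomass, the titer at harvest time T is

P(T) = P(0) + ∫₀ᵀ q(t)X(t) dt − losses.

For a roughly steady volumetric rate r between onset a and shutdown b, with negligible starting pigment and losses, this becomes

P(T) = r × max(0, min(T, b) − a).

Replacing promoters can change r, a and b. One endpoint cannot separate them, and an overnight reporter reading reveals neither a nor b. A strain that starts late but stops much later can therefore lose at the parent's harvest time and still finish ahead. Moreover, r depends on how well the operons' outputs match. These unknowns determine the procedure.

1. Vary both promoters together, preserving their −10 and −35 boxes, in a host that tolerates the pigment. Screen around a hundred clones well after the parent's peak.

2. Measure the curves, which is the decisive step. Follow the parent and selected clones in triplicate, recording dry biomass and each carotenoid. Start with sampling every 12 h for at least 96 h, adding closer points during early growth. Bracket onset between the last negative and first positive samples for new pigment. Continue to a plateau and give each strain its own harvest time.

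3. Follow native and synthetic promoter reporters at those times in the same host and medium. Calculate (sample activity − promoterless activity) / dry biomass, and confirm operon expression by measuring RNA.

4. Select on pigment, with single replacements as controls. The strongest pair need not give the most.

A delay of roughly half a day can occur with ermEp1 derivatives in Streptomyces, but the evidence is narrow. Only these curves can show whether Corynebacterium has any delay.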